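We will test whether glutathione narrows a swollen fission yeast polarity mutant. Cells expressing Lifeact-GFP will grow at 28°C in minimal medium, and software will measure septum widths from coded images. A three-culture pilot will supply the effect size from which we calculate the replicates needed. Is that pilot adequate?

Observer bias is the usual objection, but coded images and automated scoring answer it. My concern is that every group carries a probe bound to the machinery under study. Probes can move a living baseline, which shrinks a response in the same direction. Bafilomycin, used to measure cellular recycling, raises a starvation signal in fed controls, probably through oxidative stress, and so can understate starvation's effect.

Limited evidence indicates that Lifeact-GFP can itself partly correct mutant shape. Your pilot could therefore underestimate rescue, leading you to demand excessive replication or abandon the project.

Pilot wild type and mutant with and without both reporter and glutathione, using calcofluor. For each replicate, subtract treated from untreated width. If the reporter shifts baseline or response, size the study on untagged cells. Also delete a glutathione-degrading dipeptidase, keeping untreated double mutants as controls. This may expose a hidden response, and stronger rescue would favour the intact molecule over nutrition.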